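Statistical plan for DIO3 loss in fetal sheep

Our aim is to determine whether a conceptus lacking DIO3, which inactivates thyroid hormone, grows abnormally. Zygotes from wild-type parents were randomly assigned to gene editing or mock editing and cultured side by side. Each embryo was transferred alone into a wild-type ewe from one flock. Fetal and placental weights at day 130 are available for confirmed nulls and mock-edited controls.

Each weight arises from a conceptus's own genotype and the pregnancy that supports it. In heterozygous intercrosses, controls share a mutant mother and mutant neighbors, so a hormone-regulating gene can affect them too and conceal a phenotype. Here every control has wild-type parents and develops alone in a wild-type ewe, which removes that route. We will therefore compare nulls directly with the existing controls, regressing each weight on genotype and sex, with one observation per pregnancy, and report the differences with confidence intervals.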